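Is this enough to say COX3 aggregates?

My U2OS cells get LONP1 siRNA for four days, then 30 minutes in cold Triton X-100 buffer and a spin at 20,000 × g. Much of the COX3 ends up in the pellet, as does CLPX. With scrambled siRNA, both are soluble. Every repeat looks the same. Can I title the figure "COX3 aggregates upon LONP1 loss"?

**Best answer:** So far you have shown reduced extractability. Membrane proteins can pellet from Triton yet disperse readily, even when matrix proteins beside them are stubbornly aggregated.

Split new control and knockdown lysates, and sonicate one portion of each before centrifuging (try eight 5-second bursts, on ice, in the Triton). Spin everything identically and compare pellet/(pellet + supernatant). CLPX should remain insoluble after knockdown, with VDAC and SOD2 extracted.

Keep your title if the extra COX3 still pellets. If it moves into the supernatant, write "detergent-insoluble but sonication-sensitive," which leaves its folding undecided.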